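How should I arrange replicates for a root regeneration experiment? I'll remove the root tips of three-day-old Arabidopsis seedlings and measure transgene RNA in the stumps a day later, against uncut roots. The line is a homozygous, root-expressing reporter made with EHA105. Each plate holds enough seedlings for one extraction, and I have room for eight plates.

Sampling at a cut can be risky, because the site of injury need not be where bacteria deliver a gene. In young ice plant, EHA105 gives transient expression mainly in cotyledons despite a root wound, probably because organs differ in susceptibility. But that problem requires an infection to decide which cells get the DNA. Your seedlings inherit it in every cell, so there is no uneven delivery to allow for.

Harvest the roots as planned. Use four cut and four uncut plates, randomise their positions, and collect matching root regions at the same hour. Normalise to a stable reference transcript, and count each plate's pool as one biological replicate.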